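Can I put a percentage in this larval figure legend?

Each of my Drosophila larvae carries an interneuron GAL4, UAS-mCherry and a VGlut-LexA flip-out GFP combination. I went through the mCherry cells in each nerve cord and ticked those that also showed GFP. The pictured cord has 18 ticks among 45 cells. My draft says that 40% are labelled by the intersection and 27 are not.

Your legend is correct. Trouble arises when parent and intersection totals come from different genotypes, because the intersection may include cells outside the counted parent pattern. You scored both colours in one cord and ticked only mCherry cells, so all 18 belong to the 45. That makes 18/45 = 40% and 45 − 18 = 27 valid. State how you scored the cells, repeat the calculation for each larva, and give the mean, spread and number of larvae alongside the pictured example.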